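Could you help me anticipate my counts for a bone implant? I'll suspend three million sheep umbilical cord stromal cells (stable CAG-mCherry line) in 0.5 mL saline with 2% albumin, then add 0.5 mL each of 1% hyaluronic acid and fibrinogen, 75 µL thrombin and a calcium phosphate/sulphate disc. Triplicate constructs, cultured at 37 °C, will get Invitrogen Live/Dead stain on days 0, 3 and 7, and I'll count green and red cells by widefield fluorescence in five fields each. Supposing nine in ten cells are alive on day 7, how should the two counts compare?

The detail that matters is your mCherry label. The standard Live/Dead kit marks live cells green with calcein and dead cells red with ethidium homodimer-1, which emits at around 617 nm. mCherry emits at around 610 nm and is readily excited through the usual TRITC or Texas Red filters, so both will appear in your red channel.

That would be harmless only if expression were very faint or confined to a few cells. A stable line driven by the strong CAG promoter should be bright in most of them, on all three days. Your live cells will therefore be both green and red, while the dead cells will be red alone.

For every 100 cells at 90% viability, expect about 90 green and up to 100 red. The counts will be roughly equal, instead of the nine to one you would get with unlabelled cells. Calculating green divided by green plus red would then give about 47% viability, making a healthy construct look toxic. The exact red count will depend on exposure and on how uniformly the line expresses.

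Ethidium staining is concentrated in the nucleus, whereas mCherry fills the cell, so you could partly rescue the measurement by merging the channels and scoring only red, calcein-negative nuclei as dead. However, rounded cells and out-of-focus light in a thick gel make that less reliable by widefield.

I would keep the calcein and replace the ethidium with a membrane-impermeant dye in another channel, such as SYTOX Blue, or DRAQ7 with a far-red filter set. Include an unstained mCherry construct to check bleed-through, a killed construct to confirm dead-cell staining, and a stained cell-free construct for background from the disc. With the signals separated, you should count about nine live cells for each dead one.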